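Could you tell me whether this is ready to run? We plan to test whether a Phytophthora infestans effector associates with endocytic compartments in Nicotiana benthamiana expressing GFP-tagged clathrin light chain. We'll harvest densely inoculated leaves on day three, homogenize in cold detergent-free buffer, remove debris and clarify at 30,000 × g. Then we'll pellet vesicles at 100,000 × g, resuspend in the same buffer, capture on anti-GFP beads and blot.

Most people would first ask whether you risk dissolving the membranes, but your buffer contains no detergent.

I'd look instead at the material you throw away while asking about the whole endocytic system. Whenever a procedure sorts by a physical property, the portion assumed to be rubbish may hold the best of the target. People isolating cells from early rhesus placenta face this if they stop digesting early to avoid contamination. The later digests can give more and purer cells, possibly because the first rounds mostly clear the surface.

Your supposed rubbish is the clarification pellet. Plant vesicles shed clathrin gradually, so your bait can probably catch larger endosomal compartments that sediment there. Without them, a real association could look absent.

In this system, effectors co-purify strongly from the 30,000 × g pellet and weakly at best from the faster one. Crude blots won't warn you, because both pellets can contain bait and effector. Make the slower pellet your primary fraction, and resuspend it without detergent for capture. Since the evidence is qualitative and covers few effectors, capture the faster pellet separately on your first run. Compare eluates from equal amounts of leaf, both for total effector and for effector divided by captured clathrin.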